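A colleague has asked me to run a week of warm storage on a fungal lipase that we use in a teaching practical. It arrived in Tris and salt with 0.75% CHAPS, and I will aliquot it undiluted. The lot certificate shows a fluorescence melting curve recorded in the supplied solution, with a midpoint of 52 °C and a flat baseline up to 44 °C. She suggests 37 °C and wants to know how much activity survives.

The certificate's curve was recorded in the very solution I'll incubate, so whatever CHAPS does to this lipase is already included.

I would worry if the midpoint had come from detergent-free buffer. That is the trap with the scaffolded wild-type SARS-CoV-2 receptor-binding domain trimer, whose midpoint of about 49 °C becomes about 37 °C in this much CHAPS, calling for a hold near 25 °C. Here I have no mismatch, and subtracting another 12 °C would only slow the test.

Her 37 °C is 15 °C below the midpoint, beyond the usual 10–12 °C allowance, and comfortably on the baseline. I'll use it.

I'll seal the aliquots, put references at −70 °C, and compare activity on days 0, 1, 3 and 7. I'll report the percentage remaining and attach the certificate as the evidence for folding, since activity after cooling can't establish that alone.

Detergent effects are inconsistent from protein to protein, even in direction. If we change the enzyme or its formulation, I'll check with a new melt.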